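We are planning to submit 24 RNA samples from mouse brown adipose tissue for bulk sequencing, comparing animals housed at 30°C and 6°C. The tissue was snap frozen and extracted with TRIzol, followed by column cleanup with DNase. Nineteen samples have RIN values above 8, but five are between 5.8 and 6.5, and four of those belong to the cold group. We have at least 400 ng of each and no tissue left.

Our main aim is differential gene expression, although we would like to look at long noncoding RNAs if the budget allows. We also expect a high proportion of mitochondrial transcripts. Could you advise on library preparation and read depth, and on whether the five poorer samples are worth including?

I would include all five and prepare all 24 libraries with a stranded, rRNA depletion kit. RIN values around 6 are usually workable, and dropping these samples would cost you a third of the cold group, assuming equal groups. Depletion tolerates degradation better than poly(A) selection and also captures nonpolyadenylated lncRNAs.

1. Check the five traces and ask for DV200 values. Above 50% is generally adequate, and above 70% is reassuring.

2. Use the same input throughout, around 100 to 200 ng, leaving enough for a repeat. Illumina Stranded Total RNA with Ribo-Zero Plus or KAPA RNA HyperPrep with RiboErase would suit. Prepare everything together, or balance batches by temperature and RIN.

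3. Confirm that the probes remove mouse mitochondrial 12S and 16S rRNA. Mitochondrial mRNAs will remain and can take a substantial share of brown fat reads.

4. Aim for 50 million read pairs per sample at 2 × 100 or 2 × 150 bp. This covers differential expression and reasonably abundant lncRNAs, while rarer ones may need 80 to 100 million. A shallow pilot run will reveal the usable fraction, and you can top up the same libraries later.

The main risk is mistaking degradation for a cold response. Inspect gene body coverage, duplication and PCA, and exclude samples only for clear technical failure. In DESeq2 or edgeR, include RIN or a transcript integrity score as a covariate, then repeat the analysis without the five. Similar fold changes would support your conclusions, even if the p values weaken. Exclude mitochondrially encoded genes when calculating normalization factors, since their share may change with temperature. Induction of Ucp1, Dio2 and Elovl3 is a useful check on sample identity.

If the budget is tight, keep depletion and drop to 30 million pairs. A 3′ counting method such as QuantSeq is cheaper still and tolerates moderate degradation, but sacrifices much of the lncRNA analysis.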